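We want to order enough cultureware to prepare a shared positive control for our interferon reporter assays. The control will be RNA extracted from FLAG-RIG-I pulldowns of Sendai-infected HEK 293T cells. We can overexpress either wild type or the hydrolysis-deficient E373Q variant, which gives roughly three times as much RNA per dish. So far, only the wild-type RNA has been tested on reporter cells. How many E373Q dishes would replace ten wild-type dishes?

A hasty calculation gives ten dishes, because triple the RNA at one-third the potency comes out even. That batch would probably be almost inactive.

To see why, let one unit of wild-type protein recover an RNA mass m containing an amount s of stimulatory RNA. Its potency is s/m. Let the mutant recover a mass Y × m containing f × s. Its relative potency is then A = f/Y, so f = A × Y.

Predicting one-third from Y = 3 silently sets f to one. However, host and viral RNA draw on the same protein pool, and RIG-I needs hydrolysis to leave host duplexes. E373Q apparently gets stuck on abundant ones, especially in 28S rRNA, leaving little protein to capture viral RNA. Expect f to be far below one.

Measure it before ordering.

1. Define background with irrelevant-protein and RNA-binding-mutant pulldowns from infected cells.
2. Divide each RNA yield by recovered protein, and take the mutant-to-wild-type ratio as Y.
3. Transfect equal masses, starting near 250 ng per well of a 24-well plate, alongside wild-type dilutions.
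4. Subtract background and find the wild-type mass matching the mutant signal. Divide it by the mutant mass transfected to obtain A.
5. Calculate A × Y. A background signal gives only an upper bound.

With equal protein recovery per dish, the replacement number is 10/(A × Y). An upper bound on the product gives only a minimum number of dishes, with no assurance that any number will work. Budget for wild type.

The competition explanation is inferred, and the exact loss is uncertain. Check for a raised 28S:18S ratio over input, quantify viral RNA in inputs and pulldowns to distinguish poor capture from suppressed infection, and mix the preparations to detect reporter inhibition.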